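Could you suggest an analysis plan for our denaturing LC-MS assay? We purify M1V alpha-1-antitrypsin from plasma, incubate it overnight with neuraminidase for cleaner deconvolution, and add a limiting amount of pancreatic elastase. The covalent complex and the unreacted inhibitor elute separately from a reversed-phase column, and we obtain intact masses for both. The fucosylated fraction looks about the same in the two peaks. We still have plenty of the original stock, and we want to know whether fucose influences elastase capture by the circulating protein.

Data like these arise when glycoforms compete for scarce elastase and the covalent complex preserves the outcome. Your competition took place after desialylation, so it describes desialylated protein, whichever instrument reads it. In M1V, core fucose favors complex formation, but removing sialic acid erases that advantage while leaving the fucose attached. Repositioning of the sialylated arms is the likely explanation, although it is inferred.

1. Run digested and mock-incubated stock with the same limiting elastase dose, in at least three independent experiments.
2. Pair species separated by one fucose, 146 Da. Verify complete digestion, because one sialic acid (291 Da) mimics two fucoses (292 Da).
3. For each glycoform, calculate R = complex intensity/free inhibitor intensity. Then calculate F = R(monofucosylated)/R(non-fucosylated), with its uncertainty, for each treatment.
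4. Answer your question from the undigested sample, using whichever pairs you can resolve.

Expect F above one before digestion and near one afterward. If no undigested pairs resolve, leave the question about circulating protein open. Repeat this check for any other variant.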